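A measurement that cannot resolve a group records it as one individual. Some cells, for example, collect fluorescent parkin protein on damaged mitochondria in just one or two large spots. An inhibitor shrinks these without removing them, so counting spots misses much of its effect.

Similarly, spontaneous electrical events at overactive fly synapses probably represent several packets of transmitter released at once. Treating each as one packet underestimates how many a nerve impulse releases. In both cases, the content of an object is wrongly assumed to be fixed.

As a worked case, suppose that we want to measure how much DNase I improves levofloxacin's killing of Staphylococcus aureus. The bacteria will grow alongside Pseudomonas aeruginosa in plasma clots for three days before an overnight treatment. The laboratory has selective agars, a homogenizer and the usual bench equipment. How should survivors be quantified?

Any tally of particles will mislead if treatment changes what each holds. Like a spot or a synaptic event, a colony can represent many units, because staphylococci form aggregates that may withstand routine homogenization. DNase can divide them, probably inflating counts and understating killing. Equal or higher counts therefore cannot, unaided, demonstrate absence of benefit.

Use colony counts with four arms: vehicle, enzyme, antibiotic and both. An increase from vehicle to enzyme suggests dispersal, although no increase does not exclude it. Examine the plated suspensions as well. If aggregation differs, wash away the antibiotic and mildly sonicate half of each sample, choosing conditions where counts level off and a dispersed control loses no viability. Confirm matching particle sizes before calculating the extra kill.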